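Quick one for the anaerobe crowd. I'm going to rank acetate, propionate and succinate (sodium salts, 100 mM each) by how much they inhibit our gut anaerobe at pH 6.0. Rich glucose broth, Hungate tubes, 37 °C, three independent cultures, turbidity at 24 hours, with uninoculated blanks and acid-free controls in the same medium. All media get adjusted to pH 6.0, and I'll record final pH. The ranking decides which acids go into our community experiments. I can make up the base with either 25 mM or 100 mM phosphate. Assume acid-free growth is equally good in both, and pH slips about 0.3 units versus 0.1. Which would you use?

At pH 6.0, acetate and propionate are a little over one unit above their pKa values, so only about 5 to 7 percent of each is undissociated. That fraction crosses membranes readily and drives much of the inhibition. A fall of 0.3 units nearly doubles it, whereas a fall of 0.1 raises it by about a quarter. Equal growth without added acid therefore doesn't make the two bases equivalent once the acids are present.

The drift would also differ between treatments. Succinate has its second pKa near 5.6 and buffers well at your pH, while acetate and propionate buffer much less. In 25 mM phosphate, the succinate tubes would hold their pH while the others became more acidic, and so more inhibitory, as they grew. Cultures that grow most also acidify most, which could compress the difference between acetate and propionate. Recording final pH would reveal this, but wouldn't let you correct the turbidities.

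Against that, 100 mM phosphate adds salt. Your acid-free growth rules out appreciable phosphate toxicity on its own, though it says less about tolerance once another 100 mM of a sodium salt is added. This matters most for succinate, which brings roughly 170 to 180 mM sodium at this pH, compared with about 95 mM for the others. So would each acid have the same effect in both bases? A load that the cells tolerate alone could leave them less able to cope with a second one, and not equally for all three salts. The acid-free controls could not reveal that, because they never contain the combination. Argument can't tell us whether this matters more than the drift.

The empirical answer is that it can. Near pH 6, 100 mM phosphate that is harmless alone can turn partial inhibition by propionate into no growth, and make succinate strongly inhibitory when it otherwise isn't. Ionic strength is a possible cause, but not an established one. Weaker phosphate can leave propionate's effect unchanged, although the evidence is narrow and guarantees no safe level for your strain.

Use 25 mM phosphate for the ranking. In the same run, repeat the three acids and the acid-free control with no added phosphate, and divide each turbidity by the control in its own base. If the effects agree, choose your acids from them. If they differ, report both sets with final pH, since drift could also be responsible.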